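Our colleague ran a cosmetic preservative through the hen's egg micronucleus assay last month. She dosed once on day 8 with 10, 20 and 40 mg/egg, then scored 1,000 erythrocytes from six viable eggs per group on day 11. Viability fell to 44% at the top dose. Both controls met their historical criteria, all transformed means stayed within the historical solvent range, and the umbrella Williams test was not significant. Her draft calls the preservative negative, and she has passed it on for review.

A hasty review would see dead embryos beside flat counts and wrongly send this back for another experiment. That combination is suspect when strong toxicity holds the dose below about 1 mg/egg. In such cases, day-8 embryos may die before micronuclei can be induced, and the remedy is to find a new, higher limit with a single day-9 application, still sampling on day 11.

Her embryos, however, received 40 mg/egg, forty times that threshold, with viability above the required 40%. Toxicity has simply marked an ordinary top dose, and the standard day-8 schedule is appropriate.

The usual checks are therefore enough. She tested three doses up to the viability limit, scored enough cells and eggs, and had valid controls. Neither the historical comparison nor the statistical test points to an increase. Analytical proof of exposure would be required if the preservative had caused neither toxicity nor micronuclei, but here the loss of viability shows that it reached the embryos.

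Approve the report as negative under the conditions tested, with the top dose and its viability stated.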